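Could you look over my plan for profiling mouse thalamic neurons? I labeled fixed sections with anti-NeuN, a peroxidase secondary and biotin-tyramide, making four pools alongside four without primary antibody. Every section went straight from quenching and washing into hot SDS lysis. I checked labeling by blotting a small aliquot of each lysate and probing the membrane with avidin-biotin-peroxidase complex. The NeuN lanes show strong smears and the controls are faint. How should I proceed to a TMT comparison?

The natural first move is to enrich all eight lysates on streptavidin, and that is right here. Concern about avidin or precipitate arises when the sections themselves are stained before lysis, in which case you would keep them, lyse them in hot SDS and check them against unstained replicates. Your avidin touched only a membrane, so there is no staining effect to assess. Equalize protein, reduce, alkylate, capture in 2% SDS, wash and digest on the beads. Randomize the eight TMT channels and compare NeuN with control after routine quality checks.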